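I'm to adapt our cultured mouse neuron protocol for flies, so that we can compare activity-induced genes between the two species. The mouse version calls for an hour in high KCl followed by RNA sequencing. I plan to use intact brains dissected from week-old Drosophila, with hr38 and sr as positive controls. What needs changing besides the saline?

The harvest needs to move to 90 minutes. If I keep the hour, hr38 and sr will only about double, and most of my induced genes will be stress genes. I could easily mistake that for a species difference. An hour suits optogenetic or thermogenetic firing in flies, but with KCl the extra half hour should give me nearly three times as many induced genes, with larger changes.

I'll dissect 8–10 brains per condition and stimulate them in saline with KCl raised from 5 to 85 mM and NaCl lowered from 108 to 28 mM. I need freshly dissected controls, plus brains held in normal saline throughout, so that I don't credit KCl with the effects of incubation.

I should also tell the group what to expect. Even with the later harvest, both markers will respond less than they do in living flies fired by light or heat, and the gene list will be largely different. The fly protocol will say to extract RNA from treated brains and their saline partners at 90 minutes.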